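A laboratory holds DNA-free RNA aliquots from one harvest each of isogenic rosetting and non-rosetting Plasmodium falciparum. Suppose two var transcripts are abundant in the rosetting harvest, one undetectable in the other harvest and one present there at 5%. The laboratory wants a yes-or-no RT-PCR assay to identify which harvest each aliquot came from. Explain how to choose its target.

Genomic DNA would give signal from both lines, but these aliquots contain none. Choosing the exclusive transcript does resemble a risky shortcut, since absolute criteria discard true cases with untidy profiles. In an adhesin search, it can eliminate the functional variant and retain a passenger, probably displayed on the same cells, however well its antibodies stain. Such searches must test every abundant variant for function.

That error matters only when the conclusion concerns what a protein does. This assay identifies two fixed harvests, and a passenger transcript distinguishes them just as well as an adhesin transcript.

Choose the exclusive transcript, design specific primers, and include a housekeeping control for RNA quality. Assign positive aliquots to the rosetting harvest, and those amplifying only the control to the other. No binding assays are needed.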